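Genome analysts want to count how often a jumping DNA element brings adjacent sequence along. They commonly require that extra piece to be long enough to map uniquely. But real pieces can be tiny, and these get dropped unless someone checks them against the parent element's surroundings.

People detecting fungi in roots have a filter too, which rejects DNA with poor absorbance ratios. Yet soil-kit extracts that fail it can amplify perfectly well. In each case a convenient entrance requirement removes true positives before anybody tests them.

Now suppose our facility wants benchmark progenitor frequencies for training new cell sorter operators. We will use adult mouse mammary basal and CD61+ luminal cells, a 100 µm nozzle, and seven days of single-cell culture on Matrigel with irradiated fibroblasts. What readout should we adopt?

You might suggest looking for organoids. Then visibility becomes our entrance requirement, and small clones go the way of short sequences and dirty extracts. Because luminal progenitors make small clones, their benchmark would be about twofold too low, and we would teach everyone that they are scarcer than basal progenitors when they may be equally common.

So test what the eye rejects. On day 7, dissociate every well, including the empty-looking ones, and replate each in a colony assay, using the entire harvest for small or invisible clones. Count 6–7 days later. Set two benchmarks for each population: the share of wells giving any epithelial colony, and the median colony output of those positive wells.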